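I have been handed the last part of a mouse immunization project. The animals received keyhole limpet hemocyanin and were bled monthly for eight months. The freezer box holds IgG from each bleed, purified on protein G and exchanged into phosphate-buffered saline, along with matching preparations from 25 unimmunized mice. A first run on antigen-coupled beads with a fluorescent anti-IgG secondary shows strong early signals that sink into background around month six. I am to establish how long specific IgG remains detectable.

A hasty report would say that the antibody is gone by month six, when the assay can only say that it is no longer detected. I should ask whether anything is hiding a weak signal.

With untreated serum, I would worry about complement. It probably attaches to antibody on the beads and obstructs the secondary, which can cut signals roughly two- to tenfold. Late, weak samples turn negative while the strong ones still look fine. In that case I would heat serum at 56°C for 30 minutes and test it at low dilution against heated negatives. The benefit varies between labs, so I would check it on split aliquots first.

These tubes, however, contain purified IgG in saline. Protein G purification leaves no working complement system, and my assay adds no serum. Heating has nothing to remove, so I will run the ordinary analysis.

1. I will check the purification records and bring every preparation to the same equivalent of starting serum volume, so that differences in final volume do not pass for a decline.
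2. I will run early, late and negative preparations in twofold dilutions and choose the dilution that best separates weak positives from negatives.
3. I will test the whole series at that dilution, keeping each animal's samples on one plate and including a shared positive control.
4. I will set the cutoff at the mean plus three standard deviations of the median fluorescence values from the 25 negative preparations.
5. I will confirm that positive signals fall with dilution and that antigen-free beads stay near background.
6. I will record each animal's last positive bleed and the first negative one after it.

If the crossing still falls around month six, I will accept it and describe later samples as not detected under these conditions.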